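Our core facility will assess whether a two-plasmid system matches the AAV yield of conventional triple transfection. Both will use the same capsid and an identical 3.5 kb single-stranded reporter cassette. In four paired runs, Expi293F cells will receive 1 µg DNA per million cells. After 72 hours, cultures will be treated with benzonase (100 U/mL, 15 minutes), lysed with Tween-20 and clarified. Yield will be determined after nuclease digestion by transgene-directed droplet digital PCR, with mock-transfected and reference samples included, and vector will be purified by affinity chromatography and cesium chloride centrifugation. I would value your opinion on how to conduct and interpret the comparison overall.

A short ddPCR amplicon counts partial genomes as well as complete ones, so differential truncation could distort the comparison. However, 3.5 kb is comfortably below the roughly 4.7 kb packaging limit, and both arms share the sequence and capsid that largely govern truncation. A false twofold advantage would require the intact fraction to fall, for example, from 80% to 40% in one arm alone. Nothing here suggests that, and an alkaline gel of the affinity eluates would check it.

Plasmid carryover also deserves an estimate. Assuming two million cells per mL, the input is roughly 10^11 transgene copies per mL, comparable to a plausible vector yield. Fifteen minutes of benzonase before lysis will miss intracellular DNA, but the second digestion acts after its release. Removing 99% would leave about 10^9 plasmid copies per mL, too few to matter at ordinary yields. A plasmid spike into mock lysate would verify digestion, which mock cells alone cannot do.

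The comparison is sound as planned. Split each run from one culture, keep each system's plasmid ratios fixed, inactivate the nuclease before opening capsids, and dilute samples into the ddPCR working range. Use genomes per mL of culture in clarified lysate as the primary result, reporting purified recovery separately because column loading and band collection add variation. Assess full and empty capsids before cesium chloride removes that difference. Four paired yield ratios near one, with a confidence interval inside a predefined acceptable margin, would support matching yield, and similar transduction per genome would support switching systems.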